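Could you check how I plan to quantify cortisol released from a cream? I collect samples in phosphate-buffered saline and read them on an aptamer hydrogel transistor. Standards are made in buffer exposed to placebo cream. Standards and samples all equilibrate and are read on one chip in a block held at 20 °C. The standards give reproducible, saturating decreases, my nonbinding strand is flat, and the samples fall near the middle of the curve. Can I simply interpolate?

Yes, you can. An aptamer's response to a neutral target can fade or flip when a sensor is calibrated at one temperature and used at another, because the unbound fold changes. Your standards and samples share a 20 °C block, so your curve already describes the conditions of use.

Fit the standards to S = Smax·c/(K + c), where S is the output change, c is concentration and Smax is negative. Calculate each sample as c = K·S/(Smax − S), apply any dilution factor, and report the replicate spread. No additional temperatures are needed.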